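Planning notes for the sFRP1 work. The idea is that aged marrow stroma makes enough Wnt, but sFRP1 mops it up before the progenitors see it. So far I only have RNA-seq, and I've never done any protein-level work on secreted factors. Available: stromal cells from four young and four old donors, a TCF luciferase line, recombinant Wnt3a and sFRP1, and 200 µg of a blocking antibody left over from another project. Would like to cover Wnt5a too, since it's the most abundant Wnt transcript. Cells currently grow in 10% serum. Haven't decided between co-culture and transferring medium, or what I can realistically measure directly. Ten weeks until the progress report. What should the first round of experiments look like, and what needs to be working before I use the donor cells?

I'll first test whether old stromal medium suppresses a fixed dose of Wnt3a more than young medium does, and whether blocking sFRP1 reverses that. Medium transfer suits this because sFRP1 travels reasonably well. Endogenous Wnts are lipidated and mostly stay near cells, so testing whether the stroma makes enough will need co-culture.

In weeks 1 to 3, before using donor cells, I need these working:

- The reporter should give at least fivefold induction across roughly 5 to 200 ng/ml Wnt3a at 16 to 24 hours, normalized for viability.
- Recombinant sFRP1, tried at 0.1 to 10 µg/ml, should inhibit a half-maximal Wnt3a dose.
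- The antibody should reverse that inhibition at 2 to 20 µg/ml, against an isotype control. I'll check species reactivity and azide first. At 10 µg/ml in 100 µl, I have only 200 wells.
- An sFRP1 ELISA should show good spike recovery and dilution linearity in my medium.
- Spare stroma should tolerate 48 hours in 1 to 2% serum, which cuts background while helping keep Wnt soluble.

In weeks 4 to 6, I'll collect 48 hour medium from all eight donors at matched passage and density, normalize to cell count, and freeze aliquots. Each gets the ELISA and the reporter assay with and without Wnt3a, plus antibody or isotype. A separate heparin-treated well, for ELISA only, will reveal sFRP1 held on cells and matrix.

Weeks 7 and 8 go to co-culture with antibody or isotype, using a porcupine inhibitor to confirm that any rescue depends on secreted Wnt. That leaves two weeks for repeats. If the antibody fails, I'll use SFRP1 siRNA.

Wnt5a usually doesn't activate TCF reporters and can inhibit them, so it could mimic sFRP1. For now I'll blot for it in lysates, and knock it down if suppression survives sFRP1 blockade. With four donors per group, sFRP1 levels plus antibody rescue is a realistic preliminary result, and measuring bound Wnt directly can wait.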